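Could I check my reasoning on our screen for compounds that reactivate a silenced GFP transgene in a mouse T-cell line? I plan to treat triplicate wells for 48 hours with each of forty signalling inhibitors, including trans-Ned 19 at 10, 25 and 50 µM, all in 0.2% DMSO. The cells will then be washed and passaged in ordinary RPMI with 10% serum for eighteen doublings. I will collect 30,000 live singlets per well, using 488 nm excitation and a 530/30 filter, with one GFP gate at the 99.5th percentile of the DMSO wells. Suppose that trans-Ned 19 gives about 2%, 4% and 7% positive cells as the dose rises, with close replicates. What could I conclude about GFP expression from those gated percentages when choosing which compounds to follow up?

Your gate counts green fluorescence from any source, so the first thing to consider is the compound itself. Trans-Ned 19 is fluorescent and accumulates in acidic organelles, which could produce a tidy dose response in freshly treated cells. However, it is excited mainly in the ultraviolet, and you wash it out and allow eighteen doublings. That dilutes the load per cell by 2^18, or about 260,000-fold, even without efflux. Cells that stopped dividing and kept the compound would be similarly outnumbered, so carryover is not a credible explanation.

Stress can also raise autofluorescence by enlarging cells or their lysosomes, but a transient response should have faded over that much growth, and you exclude dead cells and doublets. DMSO is matched across wells, so the solvent cannot explain the trend.

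Nor is the gate likely to be generating hits by chance. Background is 0.5% of 30,000, or 150 events, whereas 2% of 30,000 is 600 and 7% is 2,100. Close replicates and an ordered dose response make a fluke very unlikely, even among forty compounds.

What the long passage cannot erase is a change in the population's makeup. If a few cells already expressed GFP and tolerated the drug better, their descendants could remain enriched. Even if the entire 0.5% background were true expressers, reaching 7% would need 7/0.5, or fourteenfold, enrichment. From a 48-hour exposure, that would imply substantial killing or arrest of the other cells, which should be easy to notice.

I would read these percentages as a dose-dependent increase in GFP-expressing cells that persists through many divisions, and follow up trans-Ned 19. I am confident that the signal is not residual drug, and reasonably confident that it reflects heritable reactivation in a minority of cells, although it does not establish which target is responsible. The one precaution I would take is to count viable cells at washout, since a large deficit relative to DMSO would leave selection open.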